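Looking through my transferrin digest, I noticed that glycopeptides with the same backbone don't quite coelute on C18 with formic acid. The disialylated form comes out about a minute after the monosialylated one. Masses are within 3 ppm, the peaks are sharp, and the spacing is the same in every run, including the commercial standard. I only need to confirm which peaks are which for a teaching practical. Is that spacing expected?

Yes, that spacing is expected. On C18 with formic acid, the peptide backbone largely sets retention, but each added sialic acid usually makes the glycopeptide elute later. A minute is reasonable, with the exact gap depending on your gradient and column. Your accurate masses and matching standard support the assignments.

To label the peaks, check that the later one is heavier by 291.095 Da, the mass of one sialic acid residue. That corresponds to 97.032 in m/z at charge 3+, or 72.774 at 4+. If you have MS/MS, both should show sialic acid oxonium ions at m/z 274.092 and 292.103.

For the practical, overlay the two extracted ion chromatograms. Any small monosialylated signal directly beneath the disialylated peak is probably sialic acid loss in the source, so have the students label the separate, earlier peak as the true monosialylated form.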